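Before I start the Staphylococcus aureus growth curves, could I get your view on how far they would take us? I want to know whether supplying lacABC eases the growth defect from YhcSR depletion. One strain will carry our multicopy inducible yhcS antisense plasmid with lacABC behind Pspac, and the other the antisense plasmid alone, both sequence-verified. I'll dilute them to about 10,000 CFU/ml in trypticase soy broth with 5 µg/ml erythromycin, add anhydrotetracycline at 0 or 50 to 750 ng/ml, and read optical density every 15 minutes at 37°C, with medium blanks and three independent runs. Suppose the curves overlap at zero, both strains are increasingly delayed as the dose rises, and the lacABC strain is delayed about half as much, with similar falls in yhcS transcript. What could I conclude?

Let's draw the two sets of curves and ask what else could halve the delay. Extra lacABC might simply make cells grow faster, regardless of YhcSR. From 10,000 CFU/ml we need roughly ten doublings to see appreciable turbidity, so even a modest general advantage would accumulate into a visible lead. The curves overlap without inducer, however, so any such advantage is too small to explain the result.

Next, we might worry that the insert weakens the antisense, perhaps by lowering plasmid copy number or interfering with transcription. That could mimic rescue, but it should leave more yhcS transcript in the lacABC strain. We see similar falls, so a difference large enough to halve the delay across the dose range is unlikely.

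Could escape mutants be producing the eventual growth? They can overtake cultures in which an essential gene is depleted, but our inoculum is small, and chance mutants would tend to give erratic delays. A graded dose response with the same strain difference in three runs fits real partial rescue much better.

We could conclude that supplying lacABC partly relieves the growth defect caused by yhcS antisense in this medium, roughly halving the delay. That supports a functional link between these genes and YhcSR, while the remaining delay suggests that other functions matter too. It would not establish that YhcR directly regulates the operon, or that lost lacABC expression causes half the defect, because multicopy expression can also compensate by a bypass. The experiment answers your question as planned.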